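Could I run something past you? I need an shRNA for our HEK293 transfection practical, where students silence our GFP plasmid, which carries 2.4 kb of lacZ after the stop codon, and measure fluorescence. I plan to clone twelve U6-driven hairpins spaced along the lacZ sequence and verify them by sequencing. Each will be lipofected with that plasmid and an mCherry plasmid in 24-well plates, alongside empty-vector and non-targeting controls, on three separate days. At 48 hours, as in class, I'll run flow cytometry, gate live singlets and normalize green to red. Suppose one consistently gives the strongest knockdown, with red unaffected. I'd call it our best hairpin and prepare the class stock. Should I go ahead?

The first thing we need to establish is whether a hairpin against lacZ can silence GFP at all. Since lacZ follows the stop codon in the reporter, it serves as a long 3′ untranslated region on the same message. RISC does not need its target to be translated, and cutting there separates the GFP coding sequence from its poly(A) tail, promoting decay. A hairpin aimed beyond an unexpected polyadenylation site might do little, but it would simply lose the screen.

Could that long tail distort the result? It may lower baseline expression through nonsense-mediated decay, and its folding may make some sites more accessible than others. That would matter if we wanted to predict knockdown of a normally translated lacZ gene, or derive general rules for hairpin design. Here, the students will use this very plasmid, in the same cells and at the same time point, so those effects are part of the performance we want to select for. The controls share the same baseline too.

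Next, we might mistake toxicity or poor transfection for silencing. Gating live singlets and normalizing to mCherry address much of that, while the non-targeting control covers the general burden of expressing a hairpin. Unaffected red also argues against broad translational shutdown or a misleading shift in the denominator. We cannot exclude off-target effects on cellular genes, but the practical draws no conclusions about those genes. GFP is stable, so protein made before silencing takes hold could limit the apparent knockdown, but our 48-hour measurement already includes that lag.

None of these risks undermines the choice, because the screen reproduces the intended use and "best" only needs to mean best of these twelve in this assay. With a consistent winner across three days, I'm confident the risk of choosing an unsuitable hairpin is low. We should go ahead as planned and prepare the class stock.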